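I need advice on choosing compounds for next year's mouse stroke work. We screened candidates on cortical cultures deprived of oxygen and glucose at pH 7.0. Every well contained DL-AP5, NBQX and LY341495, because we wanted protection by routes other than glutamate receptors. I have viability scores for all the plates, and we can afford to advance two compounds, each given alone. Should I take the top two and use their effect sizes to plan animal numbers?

Recheck the ranking first, because your background mixture may have amplified the injury that your winners prevent. Around pH 7.0, the L-AP5 in your racemate acts directly on the acid-sensing channel ASIC1a to increase its current. So do glutamate, aspartate, NMDA and AMPA. Candidates that suppress this pathway could look unusually strong, while others could be obscured.

Retest a broad shortlist in three backgrounds: vehicle, 50 µM D-AP5, and D-AP5 with 10 µM NBQX and 10 µM LY341495. Include candidate-free wells, and duplicate everything with ASIC1a knocked out or inhibited by 100 ng/mL psalmotoxin-1. You need that control before discarding apparent failures, since even the corrected mixture can drive glutamate up during deprivation and cause extra ASIC-dependent death. Keep final pH within 0.02 units across wells.

The evidence for this interference is modest, so check whether your mixture raises medium glutamate and whether any extra death disappears with ASIC1a inhibition.

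Advance compounds that still protect without the mixture, since that is how you will give them. Base animal numbers on variability in your stroke model and the smallest worthwhile benefit.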